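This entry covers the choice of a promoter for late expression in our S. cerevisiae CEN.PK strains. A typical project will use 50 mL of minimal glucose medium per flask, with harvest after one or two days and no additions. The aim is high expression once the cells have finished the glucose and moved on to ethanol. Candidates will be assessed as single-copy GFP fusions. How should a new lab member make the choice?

1. **Compare promoters through a batch in the production medium.** A screen on fresh ethanol can choose the wrong one. ADH2 is strong there but about 30-fold weaker after the diauxic shift in CEN.PK minimal cultures, for reasons that remain unknown.

2. **Put SSA1 and HXT7 first.** Both rise after the shift without inducer. Include ADH2 for comparison and a GFP-free strain for background.

3. **Keep conditions identical.** Timing depends on the culture. Unless the project requires otherwise, shake at 30°C in yeast nitrogen base without amino acids, with 20 g/L glucose and 100 mM MES at pH 6.0, from an OD600 of 0.2.

4. **Measure GFP, OD600, glucose and ethanol over time.** Include early samples, 24 hours and 48 hours. Glucose and ethanol locate the shift, while early readings reveal premature expression, which you should expect from SSA1.

5. **Check a dim ADH2 strain against supplied ethanol.** Grow it on 20 g/L glucose and on 2% v/v ethanol with the same vessels, base medium, and SSA1-GFP and GFP-free controls. Read the ethanol cultures at mid-log and the glucose cultures at 24 and 48 hours, confirming depletion. Brightness only on supplied ethanol confirms the gap without explaining it. Dimness in both points to the construct, buffer or medium.

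6. **Choose for the harvest time.** Start with SSA1 for 48 hours, which is about when it peaks. Test both SSA1 and HXT7 for 24 hours, because HXT7's peak then is modest and may not give more protein.

7. **Keep ADH2 where it suits the job.** It stays off on glucose, which may matter more than strength. Also keep it if it is strong after the shift in your medium, as it can be with yeast extract and peptone.

8. **Repeat with the real gene.** GFP rankings may differ from product titres, so adopt the promoter that delivers the most product at harvest.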